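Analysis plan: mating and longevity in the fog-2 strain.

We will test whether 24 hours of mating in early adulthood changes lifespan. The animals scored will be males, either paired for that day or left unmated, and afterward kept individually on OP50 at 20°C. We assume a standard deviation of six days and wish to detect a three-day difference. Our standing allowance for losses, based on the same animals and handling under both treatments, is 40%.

Enroll 107 males per group, using the laboratory's established retention. For 80% power at two-sided 5% significance, we need 16 × (6/3)² = 64 age-related deaths, and 64/0.60 rounds up to 107. Set up spare pairings to replace males that sire no progeny.

A larger allowance would be needed if we were following fog-2 females. Over half of virgin females can be lost to vulval rupture, and about half of briefly mated ones to internal hatching, leaving only 40–45% to die of old age. Males have no vulva and carry no embryos, so neither event can occur. They do tend to crawl off the agar, which our standing allowance already covers.

We will record the day and cause of each loss, censor at that day, and compare Kaplan–Meier curves by log-rank test as usual. Because reports of exclusion rates vary among laboratories, the analyst will tabulate losses by cause and group and check them against the 40% allowed.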